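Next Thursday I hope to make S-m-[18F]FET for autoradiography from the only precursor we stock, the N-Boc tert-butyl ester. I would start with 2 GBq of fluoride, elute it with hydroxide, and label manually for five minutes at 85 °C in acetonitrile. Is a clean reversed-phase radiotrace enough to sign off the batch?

Your Boc group is the concern. This ester loses about 20 points of enantiomeric excess (ee) when labeled hot with hydroxide, and reversed-phase HPLC will miss that. Elute a water-rinsed carbonate QMA cartridge with 4 mg of tetrabutylammonium tosylate in 0.5 mL of methanol instead, which roughly halves the loss. Check precursor and product on a chiral column that resolves the racemate, using ee = 100 × (S − R)/(S + R). An N-trityl tert-butyl ester is your best bet for later batches. On Thursday, use tosylate and sign off with the measured ee.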